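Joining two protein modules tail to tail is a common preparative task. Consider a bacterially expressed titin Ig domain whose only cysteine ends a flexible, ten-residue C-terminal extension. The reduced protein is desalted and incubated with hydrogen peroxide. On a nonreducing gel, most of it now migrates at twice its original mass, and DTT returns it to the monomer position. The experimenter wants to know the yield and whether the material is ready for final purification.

The upper band arises when peroxide oxidizes a thiol, which then bonds to the thiol of another molecule. Peroxide often fails when cysteines are buried inside a folded domain, and such pairs call for overnight treatment with 1 mM CuCl₂ included. A cysteine on a flexible tail is freely accessible, however, so no catalyst is needed and the gel can be read at face value. Divide the dimer intensity by the summed dimer and monomer intensities to obtain the yield. Then isolate the dimer by size exclusion, avoiding reductants, which would cleave the exposed link.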